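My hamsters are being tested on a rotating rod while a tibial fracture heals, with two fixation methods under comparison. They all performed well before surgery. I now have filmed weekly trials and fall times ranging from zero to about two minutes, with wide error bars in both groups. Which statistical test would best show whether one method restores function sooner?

An immediate fall can mean either inability or refusal, and counting refusals as zero adds noise and shrinks differences under any test. Before comparing groups, fix a definition of trying, such as forepaw grasp with effort to stay on. Code each video for that, blind and separately from time. Average attempted trials, keeping their zeros and leaving refusals blank. Report refusals by group and week, then rerun with them as zeros, since they may reflect pain or impairment. The criterion is unvalidated, so have a second blinded rater check it.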